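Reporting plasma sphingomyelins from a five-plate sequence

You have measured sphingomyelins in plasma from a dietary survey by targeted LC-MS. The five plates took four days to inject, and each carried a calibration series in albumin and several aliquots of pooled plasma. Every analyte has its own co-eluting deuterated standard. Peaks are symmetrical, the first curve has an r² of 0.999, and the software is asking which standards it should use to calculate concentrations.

Quantify each sample against the acceptable curve injected closest to it in time. Fit each series separately as R = a + bC, weighted 1/C, where R is the area ratio and C is concentration, then calculate C = (R − a)/b.

Even a lipid's own deuterated standard does not guarantee a steady ratio over days, particularly for sphingolipids. If the slope climbs 20%, the first curve makes late samples read about 20% high, whatever its r². Merging the curves preserves that trend. Afterwards, confirm that the pooled plasma reads level across all five plates.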